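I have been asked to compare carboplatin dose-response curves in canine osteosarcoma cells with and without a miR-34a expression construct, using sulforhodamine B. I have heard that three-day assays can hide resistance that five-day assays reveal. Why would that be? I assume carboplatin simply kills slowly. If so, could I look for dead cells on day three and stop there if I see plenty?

I need to separate the effect from my explanation of it. OVCAR-3 cells with miR-200c or miR-141 inhibited show no apparent carboplatin resistance at 72 hours and more than tenfold resistance at 120. The reason is unsettled. Slow killing could leave doomed cells on the plate to be stained, but different growth rates could also pull the lines apart over time. Seeing some dead cells therefore cannot tell me that I have waited long enough.

Whether my dog cells behave this way is unknown, and finding out takes only a few more plates. I will run both exposures with empty-vector controls, add lower doses, confirm that untreated wells grow through day five, and repeat independently. Each time point gets its own ratio of construct IC50 to control IC50, with a confidence interval.

A plate fixed at dosing will give me T0 for the growth correction, GR = 2^[log(T/T0)/log(U/T0)] − 1, where T and U are the treated and untreated signals. If correction erases a late gap, I will suspect unequal growth. If the gap stays, I will report altered sensitivity at 120 hours. If neither time shows a gap, I will report no detectable difference through 120 hours.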